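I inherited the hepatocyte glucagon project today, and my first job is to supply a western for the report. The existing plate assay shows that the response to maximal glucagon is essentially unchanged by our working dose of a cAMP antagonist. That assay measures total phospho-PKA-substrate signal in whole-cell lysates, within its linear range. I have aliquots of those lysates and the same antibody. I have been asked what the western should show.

Can I carry the plate result over to the gel? I would hesitate if the response were something downstream, such as glucose output. A function can run at full speed on a small, saturated PKA pool while phosphorylation elsewhere drops. In that case, with an effective antagonist, I would predict weaker bands despite the intact response.

Here, though, the plate already measures bulk substrate phosphorylation. I will be using the same material and antibody, and the plate signal was not at its detection ceiling. No downstream step with its own reserve separates these measurements.

I will therefore give the straightforward answer: the summed glucagon-evoked signal should be about the same with and without antagonist. Individual bands may vary, since a gel and a plate can weight substrates differently.

I will load equal protein from basal and stimulated samples, keep the exposure linear, normalize to total protein and compare the increases over basal. This figure does not call for additional concentration curves, so I can thaw the aliquots and start.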